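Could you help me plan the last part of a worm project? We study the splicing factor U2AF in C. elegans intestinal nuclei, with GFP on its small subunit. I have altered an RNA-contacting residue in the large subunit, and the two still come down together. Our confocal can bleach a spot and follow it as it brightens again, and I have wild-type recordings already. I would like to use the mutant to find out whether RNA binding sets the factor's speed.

Do some biochemistry before booking the microscope. U2AF also contacts large, slow splicing and transcription assemblies. A mutant can keep its two subunits together yet lose those contacts, and the resulting speed would look just like release from RNA.

Start by capturing normal and mutant complexes on anti-GFP beads. Probe for the large subunit and native partners, including SF1 and RNA polymerase II, and calculate partner per captured complex in independent extracts. Include nuclease-treated samples, since associations bridged by RNA may fall as a legitimate consequence of your mutation. If protein contacts weaken, choose another residue.

Next, titrate your actual mutant and wild type against a splice-site RNA, and test a splicing reporter. Touching RNA in a structure does not make a residue essential, and a mutant that still binds tells you nothing by moving normally.

Only then compare half-recovery times using identical spots, ideally with two validated mutants. If both speed up, RNA binding probably contributes. If neither does, it probably matters little for the overall pool. If they differ, look for further damage in the faster one.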